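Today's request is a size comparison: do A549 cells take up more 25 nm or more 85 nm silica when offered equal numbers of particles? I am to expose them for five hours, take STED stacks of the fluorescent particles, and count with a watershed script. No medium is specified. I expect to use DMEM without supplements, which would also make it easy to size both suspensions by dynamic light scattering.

The routine would be to accept a clean scattering result and dose in plain DMEM, but that result does not tell me what ends up on the cells. Without serum, both sizes cover A549 cells in clumps on the micrometre scale. At normal excitation the STED detector saturates, and at low excitation single particles vanish. My script would find no valleys at which to split the masses.

DMEM with 10% fetal bovine serum gives spots I can count. A protein layer probably makes the particles less sticky, though I would pick the same medium if that proved wrong.

For a first attempt I will use fresh dispersions at about 9 × 10¹⁰ particles/mL, or roughly 1.2 µg/mL of the small silica and 50 µg/mL of the large. Before any STED, I will compare cells exposed with and without serum under unchanged, low-power confocal settings.

Several small particles can share a spot, so my table will say objects per cell in serum, with no claim about serum-free uptake. I will count the serum samples as soon as both sizes show distinct, unsaturated spots.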